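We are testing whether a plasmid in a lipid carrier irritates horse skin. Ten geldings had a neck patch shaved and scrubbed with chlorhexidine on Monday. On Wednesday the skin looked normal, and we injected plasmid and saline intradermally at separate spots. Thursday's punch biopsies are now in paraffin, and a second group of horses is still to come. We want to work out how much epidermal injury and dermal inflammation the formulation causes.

Each section records everything that happened to that skin, starting on Monday. Shaving and scrubbing can leave microscopic ulcers and inflammation three days later, even when the surface looks normal. As rough bookkeeping:

Saline site = baseline + preparation + injection + any systemic response.

Plasmid site = all of these + local formulation effect.

Reading plasmid sites alone therefore blames the formulation for preparation injury. Subtracting saline helps, but epidermis that is already missing cannot show further damage. A zero difference may conceal a real effect. The steps follow from these two problems.

1. Expect background injury in the existing blocks, saline included. Look for focal ulcers and mixed perivascular dermatitis, with mostly lymphocytes, macrophages around vessels and beneath ulcers, and variable neutrophils.

2. Shrink the preparation term in the second group, which matters most. Clip gently before injection and shave only immediately before biopsy, leaving inflammation little time to develop.

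3. Isolate the terms. Prepare all injection sites identically, including local anaesthetic. Sample untouched skin for the baseline and prepared, uninjected skin for preparation injury. Add vehicle-only horses, since systemic responses may raise counts at saline sites.

4. Score the epidermis, papillary dermis and reticular dermis separately and blind, so that surface injury does not dominate one overall grade.

5. Add counts, because H&E grades may miss differences. Stain for calprotectin and average positive myeloid cells over five random fields per dermal layer, excluding epidermis and hair sheaths, which also stain. Calculate plasmid minus saline within each horse. The reticular dermis is likely to be most informative.

6. Attribute ulcers to the formulation only where they exceed the background. If controls are ulcerated, equal scores leave epidermal safety unresolved.

Evidence is limited: ulcer frequency, healing time and the separate roles of razor and scrub are unknown, and late shaving is untested. Check the revised preparation with pilot biopsies.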